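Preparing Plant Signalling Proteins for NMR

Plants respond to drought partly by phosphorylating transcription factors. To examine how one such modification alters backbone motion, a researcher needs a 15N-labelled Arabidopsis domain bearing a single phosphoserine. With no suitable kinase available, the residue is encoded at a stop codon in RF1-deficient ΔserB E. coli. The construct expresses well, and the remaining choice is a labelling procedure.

Although plant domains are often labelled in concentrated, chilled bacterial cultures, that habit is unsafe in this host. Ordinary tRNAs misread the amber codon, producing a generous harvest that may be only 10% phosphoprotein.

Fidelity recovers when cells grow dilute and warm. The starter is diluted a hundredfold into complete isotopic medium and induced in exponential phase, around OD600 0.6–0.8. Expression at 37°C can deliver four-fifths phosphoprotein or somewhat more, while poorly soluble domains may need 25–30°C. Since this guidance is sparsely tested, each new domain needs a Phos-tag check against its unphosphorylated counterpart.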